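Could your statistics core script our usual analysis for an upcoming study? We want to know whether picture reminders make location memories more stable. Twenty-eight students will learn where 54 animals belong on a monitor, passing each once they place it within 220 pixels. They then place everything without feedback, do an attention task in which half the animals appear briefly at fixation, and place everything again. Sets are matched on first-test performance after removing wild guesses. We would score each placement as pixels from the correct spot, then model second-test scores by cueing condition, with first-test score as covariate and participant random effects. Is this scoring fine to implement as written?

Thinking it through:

What does the proposed score measure? It measures accuracy, meaning how close a placement is to the studied spot. Your question is about stability. I read that as how little the remembered spot changes. Are those the same here? Only if the first placements are already close to correct.

Are they likely to be? I doubt it. A 220 pixel criterion lets students finish learning with a sizeable error. They then place each animal without feedback. That act of recall can reinforce their own version of the location. The reminder appears at fixation and gives no corrective information. If it strengthens anything, I expect it to strengthen that remembered spot, error included.

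What would the script make of this? I picture an animal placed 100 pixels left of its target on both tests. I picture another placed 100 pixels left and then 100 pixels right. The first memory held perfectly, and the second moved 200 pixels. Both get identical scores on both tests.

Does the covariate rescue this? No, because it holds the size of the first error and discards its direction. Matching the sets helps balance the conditions, but it cannot recover direction either. Nor can participant random effects. Removing wild guesses reduces noise and leaves the same gap.

Would less drift still show up as better accuracy? It might, since random drift tends to increase error. But that signal is diluted when the starting errors are large. I see a real risk of a null result even if reminders do stabilize memory. I am sure the two measures differ, though I can't know whether your reminders will work.

I would change the scoring before scripting it. Make the primary outcome the distance between each animal's first and second placements. Model that by cueing condition, keeping first-test error as the covariate and the participant random effects. Retain distance from the correct spot as a secondary measure of accuracy.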